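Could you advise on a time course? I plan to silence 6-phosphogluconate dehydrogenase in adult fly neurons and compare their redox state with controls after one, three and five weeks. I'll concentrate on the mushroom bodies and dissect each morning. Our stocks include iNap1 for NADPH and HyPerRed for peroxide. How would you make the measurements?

Your probes would spend weeks inside the very cells whose metabolism you are changing. Whenever a manipulation can reach the detection process, trouble there gets credited to the thing being studied. Enzymologists meet this when they time an enzyme's closure by trapping its closed form: a mutation can slow the trapping chemistry, and closure wrongly looks slow.

Your knockdown is their mutation, and your sensors are their trap. If HyPerRed stops working, you could conclude that weakening antioxidant metabolism lowers peroxide.

Long pentose phosphate knockdown can in fact leave both sensors completely dark, while controls of the same age fade less. The evidence is qualitative, and redox imbalance is only the probable cause. The onset is unknown, so test each genotype at each age, with sensorless brains for background. Try 100 µM cumene hydroperoxide followed by 40 µM NADPH for iNap1, and 600 µM peroxide followed by 10 mM pyruvate for HyPerRed. These starting doses come from permeabilized larval tissue. Keep only ages where all groups respond, and report dark brains as unmeasurable. For weeks three and five, also fix brains and measure lipid damage as 4-hydroxynonenal staining over N-cadherin.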